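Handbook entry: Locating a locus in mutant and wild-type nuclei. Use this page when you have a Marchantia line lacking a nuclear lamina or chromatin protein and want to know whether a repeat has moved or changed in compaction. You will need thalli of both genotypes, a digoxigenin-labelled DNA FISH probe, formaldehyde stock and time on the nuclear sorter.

1. Start both genotypes at 0.1% formaldehyde (125 µL of 16% stock in 20 mL total), because fixation that suits wild type can abolish a mutant's signal, even at an abundant repeat.
2. Pilot 0.1%, 0.3% and 1% in both genotypes at constant time and temperature, because support for 0.1% is qualitative and limited to one repeat.
3. Adopt one concentration giving intact DAPI outlines and high, comparable detection, because blank nuclei may be the most altered ones.
4. Compare only samples fixed alike and report detection rates, so readers can see what went unscored.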